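A yeast cell that glows three times brighter after mating pheromone seems to have switched on the promoter driving its fluorescent reporter. It may have done nothing of the kind. For unknown reasons, pheromone can raise reporter protein per cell whatever the promoter, so an identically treated, unregulated promoter is needed for comparison. A stimulus can move a readout without touching the process that it stands for.

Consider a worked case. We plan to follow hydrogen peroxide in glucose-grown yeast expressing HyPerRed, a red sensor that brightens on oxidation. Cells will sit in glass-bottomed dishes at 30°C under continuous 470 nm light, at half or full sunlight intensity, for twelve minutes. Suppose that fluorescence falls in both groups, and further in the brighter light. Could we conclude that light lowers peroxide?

The stimulus reaches the measuring molecule as well as the cell. Whenever it can alter both, the reading is the product of two effects. Light corresponds to pheromone here, and the supply of working sensor to reporter protein per cell. The direction differs, however, and has to be learned: blue light bleaches HyPerRed. Oxidation can at most roughly double its brightness, while bleaching keeps accumulating. Raw traces typically hold level for about two minutes and then fall, faster in stronger light, even as peroxide rises.

The conclusion would therefore be unsupported, and probably backwards. Image cells carrying the peroxide-insensitive C199S variant at both intensities, with identical settings and timing. Normalize every cell to its value before illumination, then divide each sensor value by the C199S mean for the same time and intensity. If the sensor stood at 0.65 and the control at 0.50, the ratio would be 1.3. That smaller decline is the peroxide signal.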